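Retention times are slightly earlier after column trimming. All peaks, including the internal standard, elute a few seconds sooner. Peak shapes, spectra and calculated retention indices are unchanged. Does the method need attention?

No, the method is fine. A shorter column gives slightly earlier elution, and unchanged peak shapes, spectra and retention indices show that it is performing as before.

Enter the new column length in the instrument configuration so that the carrier flow is calculated correctly. Then check that the peaks still fall comfortably within your integration windows and any timed SIM segments, and that the solvent delay still ends before your first peak of interest. Do this before updating the expected retention times, because correcting the length can move them slightly again. If you use retention time locking, simply relock.

Log how much you trimmed, run your usual standard and alkane mix with the next batch, and carry on. A routine trim needs no recalibration as long as the check standard passes.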